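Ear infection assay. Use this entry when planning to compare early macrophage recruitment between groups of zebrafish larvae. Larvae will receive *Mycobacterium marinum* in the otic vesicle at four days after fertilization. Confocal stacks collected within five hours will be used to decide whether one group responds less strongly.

A quick interior count understates recruitment, because macrophages gather around the vesicle. Qualitative evidence indicates poorer entry than on day three.

1. Image the surroundings in infected and mock-injected wild types to locate recruits.
2. If many lie outside, try adding a band covering the excess over mocks. This is unvalidated, so fix it before comparing groups and check other widths.
3. Before claiming infection specificity, test uninfected tail amputation, since wound recruitment may also suffer.
4. If conclusions change with width, inject on day three, when interior counts work.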